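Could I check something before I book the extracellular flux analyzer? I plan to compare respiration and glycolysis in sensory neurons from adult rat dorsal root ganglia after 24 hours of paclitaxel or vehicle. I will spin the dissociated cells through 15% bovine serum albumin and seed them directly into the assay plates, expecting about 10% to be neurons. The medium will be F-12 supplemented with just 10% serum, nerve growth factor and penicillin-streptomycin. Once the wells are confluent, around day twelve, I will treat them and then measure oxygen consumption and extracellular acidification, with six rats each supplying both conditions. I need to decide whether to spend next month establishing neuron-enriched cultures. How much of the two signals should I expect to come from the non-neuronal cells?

Your wells start with about nine non-neuronal cells per neuron, but the ratio at measurement is what matters. Adult neurons do not divide, whereas fibroblasts and glia have twelve days in 10% serum with no antimitotic. Reaching confluence will reflect their growth. The albumin spin removes myelin and some small cells, but your 10% estimate already allows for it, and nerve growth factor adds neurites rather than neurons.

For illustration, take 10 neurons and 90 other cells. Three to four doublings give 90 × 8 = 720 to 90 × 16 = 1,440 non-neuronal cells, against at most the original 10 neurons.

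Could the size and activity of the neurons compensate? If each consumes ten times as much oxygen as another cell, they contribute 100 units. The non-neuronal share is then 720/820 to 1,440/1,540, or about 88 to 94%. Even a thirtyfold advantage with the lower growth estimate leaves 720/1,020, or about 70%. Acidification should be more skewed still, because cultured fibroblasts and glia are strongly glycolytic. Neuronal carbon dioxide adds some acid, but is unlikely to reverse that.

Nor can you count on this background cancelling between conditions. Paclitaxel arrests and can kill dividing cells, so it could change both their number and their metabolism within 24 hours. Confluence may lessen that effect, but does not reliably stop division in serum. Pairing within six rats controls animal variation, and normalizing to protein corrects for biomass, but neither identifies which cells responded. An apparent neuronal effect could therefore be entirely non-neuronal, while a real one could be lost.

I would expect roughly 90% of oxygen consumption, and probably more of the acidification, to come from non-neuronal cells. Those percentages rest on assumed growth and metabolic rates, but I am confident that these cells will dominate. Spend next month establishing neuron-enriched cultures before booking. Assay within a few days of plating, which limits regrowth without an antimitotic that could itself affect mitochondria, and confirm the neuronal fraction by staining the assay wells in both conditions.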